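Washed red blood cells can leak haemoglobin in nothing but buffer. Protein protects them, probably by coating membranes and plastic, so buffer wells may suffer more background damage than wells containing a mildly destructive test protein. Subtraction then cancels its activity. Any blank that generates its own signal can make something active look inert.

Exercise.

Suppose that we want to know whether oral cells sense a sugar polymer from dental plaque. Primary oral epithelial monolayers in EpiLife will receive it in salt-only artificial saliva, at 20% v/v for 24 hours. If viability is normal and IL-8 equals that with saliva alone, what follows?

Solution. The zero is again defined by an untested liquid, whose own effect vanishes into the baseline. Saliva corresponds to the buffer and the polymer to the protein, though no shared mechanism is implied. We could wrongly declare responsive cells blind to the polymer. All that follows is that secretion didn't exceed the blank.

Limited evidence shows that 5–20% salt-only saliva can itself raise IL-8 dose-dependently, up to around 15-fold, without lowering viability. Titrate it from 1 to 20% against plain medium, and repeat at a level that stays within a preset tolerance and lets a known stimulus show clearly. If there is none, deliver the polymer in medium, or qualify 3D tissue, where saliva produces no consistent IL-8 increase.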